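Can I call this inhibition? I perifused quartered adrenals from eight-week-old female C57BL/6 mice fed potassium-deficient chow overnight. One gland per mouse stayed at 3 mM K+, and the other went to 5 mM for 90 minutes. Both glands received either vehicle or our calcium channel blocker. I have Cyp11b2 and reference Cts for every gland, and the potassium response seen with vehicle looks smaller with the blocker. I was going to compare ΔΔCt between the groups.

In isolated mouse adrenal fragments, this potassium step roughly doubles Cyp11b2 mRNA in females, while male tissue may give no induction for a drug to inhibit. Your donors were female and your vehicle group responds, so go ahead as planned.

For each mouse, subtract the control gland's reference-normalized Ct from the stimulated gland's. Compare these ΔΔCt values between blocker and vehicle, counting each animal once, and report fold changes as 2^(−ΔΔCt). If the blocker moves ΔΔCt toward zero and the confidence interval for the difference excludes zero, you can report that it blunts induction.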